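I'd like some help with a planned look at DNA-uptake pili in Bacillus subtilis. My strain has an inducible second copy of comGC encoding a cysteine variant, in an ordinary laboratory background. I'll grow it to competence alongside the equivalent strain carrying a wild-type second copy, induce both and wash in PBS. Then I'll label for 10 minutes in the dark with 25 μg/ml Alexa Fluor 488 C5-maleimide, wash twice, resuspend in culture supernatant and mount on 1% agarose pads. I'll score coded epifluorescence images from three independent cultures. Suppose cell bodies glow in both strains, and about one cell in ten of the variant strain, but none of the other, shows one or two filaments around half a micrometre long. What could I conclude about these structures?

Let's imagine we called these ComGC pili and were wrong. What could have slipped past the control? Maleimide can label other surface thiols or stick nonspecifically, and the glowing bodies show that there is background. But the comparison strain has the same surface, induction and dye exposure, and shows no filaments. We would need a single cysteine substitution to produce some unrelated, stainable appendage, which is far-fetched. Flagella also fit poorly, since they are several micrometres long and would be present in both strains.

Could the extra pilin be distorting assembly? Our control would not reveal that, because its pili are unlabelled. Expression or the substitution might shift length or number, but is unlikely to create filaments independently of the assembly machinery. One or two short filaments on a tenth of cells also fits the minority that becomes competent in ordinary laboratory strains.

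We can therefore reasonably conclude that these are surface filaments incorporating the ComGC variant, very likely competence pili, about half a micrometre long under these conditions. The body glow does not undermine that. Washing may shear some pili, so the frequency is a lower bound. These still images do not show DNA binding or retraction, which would need labelled DNA and time-lapse imaging.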